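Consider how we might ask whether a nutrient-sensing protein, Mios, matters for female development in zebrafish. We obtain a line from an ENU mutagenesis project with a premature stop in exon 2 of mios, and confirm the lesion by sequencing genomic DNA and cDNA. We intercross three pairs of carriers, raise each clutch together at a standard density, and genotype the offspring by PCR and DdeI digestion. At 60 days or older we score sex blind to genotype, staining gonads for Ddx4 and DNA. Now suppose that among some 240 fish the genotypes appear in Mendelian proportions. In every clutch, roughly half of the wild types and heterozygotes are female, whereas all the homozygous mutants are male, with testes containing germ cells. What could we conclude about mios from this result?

Let's start with what we actually score. Ddx4 marks germ cells of either sex, and their arrangement and nuclei distinguish ovary from testis. Zebrafish need developing oocytes to become and remain female, so several different defects can end in a testis.

Could mutant females simply have died? We expect about 60 homozygotes, and losing the females would leave about 30, or one survivor in seven. We see one in four, so death is a poor explanation. Could the mutants be male because they lack germ cells? That does masculinize zebrafish, but it leaves empty testes, and ours contain germ cells.

Now suppose mios were irrelevant. Siblings share their tanks, and unlinked ENU mutations segregate independently, so about half our homozygotes should be female. To fool us, a second mutation would have to both abolish female development and lie close enough to mios that no recombinant female appeared among 60 fish. Our sequencing doesn't exclude that, but those few centimorgans are a tiny fraction of the genome, and the confirmed early stop is a far likelier cause. A second allele or rescue would settle the attribution formally.

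So we can conclude, with good confidence, that mios is required to establish or maintain female development in this background, that the allele acts recessively, and that mutants survive and form testes containing germ cells. Fish that would have been female evidently develop as males. We haven't yet shown which stage or cell type fails, whether nutrient sensing is the mechanism, or whether the males are fertile.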